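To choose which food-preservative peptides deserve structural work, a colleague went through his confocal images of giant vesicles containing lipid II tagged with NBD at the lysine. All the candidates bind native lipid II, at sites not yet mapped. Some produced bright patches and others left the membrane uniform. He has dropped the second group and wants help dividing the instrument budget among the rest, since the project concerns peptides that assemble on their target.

Hold the budget until the rejected peptides have been retested. If they engage the pentapeptide, the lysine dye may have hidden their clustering, so the shortlist could exclude the very assemblers he wants. He should click NBD-alkyne onto lipid II bearing an azide at the far end of its tail and repeat the imaging at about 0.4 mol%. Because either label could interfere, he should also check assembly by atomic force microscopy on bilayers with and without 1 mol% native lipid II. Those results should decide the shortlist.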